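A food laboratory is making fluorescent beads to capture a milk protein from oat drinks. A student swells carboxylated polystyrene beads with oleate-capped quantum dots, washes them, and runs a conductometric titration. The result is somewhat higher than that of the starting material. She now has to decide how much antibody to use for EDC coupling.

**1. Does the higher result justify more antibody?**

No. The dots gather at the bead surface, where they probably bind and block carboxyls. Their oleate seems to add groups that only protons can reach. Titration can therefore rise while couplable sites fall to about a third, so the starting beads are a poor guide too.

**2. What should she measure instead?**

She should assay replicate 5 mg portions of loaded and starting beads with a cleavable reporter. She activates with excess EDC/sulfo-NHS (MES, pH 5, one hour), couples saturating N-APPA (phosphate, pH 8, overnight), washes, and cleaves with 4 mM TCEP for 45 minutes. After pelleting, she pools the supernatant with two washes and reads it at 343 nm. Capacity in nmol/mg is 10⁶AV/(8,000lm), for blank-corrected absorbance A, volume V in mL, path l in cm and bead mass m in mg.

**3. Does that number give the antibody dose?**

It gives only a ceiling, because antibodies reach fewer sites than small amines do. She still needs to test a range of antibody inputs.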